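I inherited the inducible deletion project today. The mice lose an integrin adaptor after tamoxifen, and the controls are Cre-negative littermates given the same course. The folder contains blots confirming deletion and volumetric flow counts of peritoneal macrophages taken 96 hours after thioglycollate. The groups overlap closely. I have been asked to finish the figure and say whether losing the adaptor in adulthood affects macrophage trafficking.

The routine move would be to test those totals and declare trafficking intact, but a pool that fills slowly and drains slowly can reach a normal size. I don't know that this is happening here, or how common it is, so I need to provoke departure and look.

First I'll check that our LPS clearly depletes lavage macrophages in controls. Then I'll randomly split each genotype on day 4 between 1.25 µg LPS in 250 µL intraperitoneally and PBS, collecting four hours afterward. Retention is the geometric mean count with LPS over that with PBS. I want Q, deleted retention over control retention, with its interval from the genotype-by-treatment interaction on log counts. Each arm needs about 32s²/(ln Q)² mice for 80% power, where s is my pilot's standard deviation of natural-log counts.

I'll order transwells now, since I need basal and MCP-1-driven migration of LPS-free cells however the lavages turn out. If Q's interval excludes 1 and the transwells agree, my figure will report altered migration despite the overlapping totals.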